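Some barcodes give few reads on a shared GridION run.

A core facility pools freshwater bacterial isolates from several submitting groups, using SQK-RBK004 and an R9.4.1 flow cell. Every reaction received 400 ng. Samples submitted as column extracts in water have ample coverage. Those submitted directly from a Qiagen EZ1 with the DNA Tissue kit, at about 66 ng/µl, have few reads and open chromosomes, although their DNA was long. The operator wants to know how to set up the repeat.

A quick verdict of "too little DNA" would send the repeat in the wrong direction. Each weak library already received about 6 µl of EZ1 eluate, and volumes over 2 µl reportedly inhibit rapid library preparation. Sodium azide in the buffer is the suspected reason. Adding extract adds more buffer, and neither concentration nor fragment length will reveal the problem.

1. Confirm with each submitter what liquid the DNA is in. Set a ceiling of 2 µl for EZ1 buffer and 7.5 µl for water.
2. Calculate 400 divided by the concentration in ng/µl. Use that many microlitres unless it exceeds the ceiling, in which case use the ceiling. Make up to 7.5 µl with nuclease-free water. Here, that means 2 µl of extract and 5.5 µl of water.
3. Work out the mass delivered, which here is 2 × 66, or 132 ng. Go straight to barcoding with about 125 ng or more, as chromosomes can close at that level. Less may work, but is uncertain.
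4. Reserve cleanup for samples that fall well short or need the full 400 ng. Use 1× AMPure beads, mix by flicking, and recover the DNA in about 20 µl of water. Quantify again and return to step 2. A low A260/230 alone does not call for this, because EZ1 buffer lowers the reading.
5. Rerun, aiming for 50× or more per barcode. Expect difficulty closing with coverage under about 30×, a mean read length under 2 kb or a read N50 under 3.2 kb.
6. If the reads are adequate but Flye leaves the chromosome open, try another assembler. Genomic repeats can also prevent closure.

Neither the strength nor the cause of the inhibition is established. To check the diagnosis, include one affected extract at 2, 4 and 6 µl, plus a bead-cleaned aliquot, each with its own barcode. Do not assume the same figures apply to other buffers, newer chemistries or ligation kits.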